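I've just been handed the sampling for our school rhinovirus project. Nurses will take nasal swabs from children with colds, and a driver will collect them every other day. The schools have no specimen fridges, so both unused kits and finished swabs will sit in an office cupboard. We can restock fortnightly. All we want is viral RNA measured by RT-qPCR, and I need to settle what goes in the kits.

If I save the proteinase K for my bench, RNases in the mucus get a two-day head start. It belongs in the kits, and it should survive between restocks even in plain water. I'll dispense 1 mL at 0.4 mg/mL for the nurses to swab into. Before uncapping and extracting, I'll allow half an hour at 37°C, then half an hour at 75°C.

I'm borrowing from scant SARS-CoV-2 evidence, so I must first check rhinovirus inactivation, three-day recovery from spiked nasal fluid, and paired real swabs.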